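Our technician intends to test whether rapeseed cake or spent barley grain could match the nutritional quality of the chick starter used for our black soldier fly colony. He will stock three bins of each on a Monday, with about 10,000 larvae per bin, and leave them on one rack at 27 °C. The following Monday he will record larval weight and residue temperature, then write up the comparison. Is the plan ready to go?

The essential addition is a temperature reading from every bin on every day, including the weekend. By Thursday, the cores of different feeds can be over 20 °C apart, and by his Monday harvest that gap can have vanished. His single reading could therefore suggest equal conditions when the week was far from equal.

He should measure the middle, the edge and the room from setup onwards. He should also weigh a few dozen larvae each time and note where they sit, since they may avoid the middle. Then he should plot weights alongside temperatures and see whether feeds differ in temperature by more than bins of the same feed.

This tells him whether conditions differed, without identifying the cause of any growth gap. In particular, the idea that barley grain stunts larvae by overheating is unproven. Its fibre might simply make it both insulating and hard to digest.

If the curves stay together, he can write up the comparison as planned. If they split, he should report the overall effect of each feed and its bin conditions, and drop the claim about nutritional quality.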